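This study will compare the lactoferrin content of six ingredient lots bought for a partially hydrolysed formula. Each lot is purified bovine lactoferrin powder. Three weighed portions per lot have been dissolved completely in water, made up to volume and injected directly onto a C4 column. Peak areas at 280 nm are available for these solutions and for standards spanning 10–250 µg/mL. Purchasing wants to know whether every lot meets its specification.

Quantification will use ordinary external calibration. That approach can read low when lactoferrin must be extracted from food and captured on heparin, since food components can retain the protein and calcium can hinder binding. Recovery from such foods varies between laboratories, and anyone later testing the finished formula should check it with spikes. These samples, however, are fully dissolved purified protein, injected without extraction or capture. They need no special buffer or recovery adjustment.

We will regress standard peak area on concentration and require r² of at least 0.995. We will confirm that blanks are clear and that all sample responses lie within the calibrated range, diluting and reinjecting any above it.

Content as a percentage by mass will be C × V × F / (10 × w), where C is the measured concentration in µg/mL, V is the solution volume in mL, F is any further dilution factor and w is powder mass in mg. Each lot's mean and standard deviation will be reported against the specification, on the same moisture basis.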